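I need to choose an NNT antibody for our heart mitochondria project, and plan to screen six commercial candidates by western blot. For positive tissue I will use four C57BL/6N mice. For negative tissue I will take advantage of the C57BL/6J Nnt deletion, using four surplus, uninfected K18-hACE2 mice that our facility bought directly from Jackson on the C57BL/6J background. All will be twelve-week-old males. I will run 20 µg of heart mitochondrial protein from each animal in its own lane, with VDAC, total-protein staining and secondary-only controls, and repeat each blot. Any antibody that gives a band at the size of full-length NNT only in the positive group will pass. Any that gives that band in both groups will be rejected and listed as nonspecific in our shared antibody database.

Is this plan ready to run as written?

My negative control depends on those four mice being homozygous for the Nnt deletion, and so far I have only inferred that from a background label. The deletion is a property of inbred C57BL/6J. The K18-hACE2 line was made in mixed C57BL/6 and SJL embryos and then backcrossed, so it had an opportunity to acquire intact Nnt, either from SJL or from any other B6 substrain used along the way.

Repeated crossing to 6J should usually remove that allele, particularly as the transgene is on chromosome 2 and Nnt is on chromosome 13. But selecting for the transgene does nothing to guarantee the deletion. Buying directly from Jackson rules out a breeding mix-up in our facility without erasing the line's earlier history. These mice may well be mutant, but I am not sure enough to condemn antibodies on that basis.

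Even one intact copy should give a strong band, since NNT is abundant in heart mitochondria. A good antibody would then detect it in both groups, and I would list it as nonspecific for everyone else to avoid. VDAC, total protein and the secondary-only blots would all look fine, and repeating the blot would repeat the mistake. If all six antibodies failed alike I might become suspicious, but with only one or two working I could easily miss it.

Could a true mutant mislead me too? The deletion removes exons 7 to 11, so any residual product should run well below full-length NNT and would not trigger my rejection rule. I see no reason for human ACE2 to interfere either. It runs in a broadly similar size range, but its promoter is epithelial and I am loading heart mitochondria. The animals are uninfected and matched for age and sex, and the loading controls cover a poor preparation.

So the plan needs one addition before it runs. I will genotype all eight mice with a PCR that distinguishes intact from deleted Nnt, which should take about a day. If the negatives are homozygous deleted and the positives intact, the screen goes ahead unchanged. Any negative carrying an intact allele gets replaced with an ordinary C57BL/6J male.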